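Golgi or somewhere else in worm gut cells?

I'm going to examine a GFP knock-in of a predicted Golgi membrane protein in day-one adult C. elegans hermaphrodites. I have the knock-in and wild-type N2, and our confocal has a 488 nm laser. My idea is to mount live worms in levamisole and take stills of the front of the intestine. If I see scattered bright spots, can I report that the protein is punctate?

Best answer: Not from that alone, because N2 will show spots too. Gut granules are autofluorescent. At your worms' age, a short treatment in 95°C water removes most of that visible glow at 488 nm, and it doesn't destroy every reporter. SID-2 and LGG-1 fusions, for example, stay bright and in place. Others fade or become disorganized. Membrane anchoring might help, but that's a guess, so test your own fusion.

Split each strain into live and fixed sets of roughly five worms. For fixation, use a 1.7 ml tube and no levamisole, which can distort heated nuclei. As a first attempt, add about 1 ml of preheated water, try times between a few seconds and a minute, and cool quickly. Put live worms in 3 mM levamisole. Mount all sets on grooved 10% agar pads, seal with beeswax, and image the same day without changing acquisition or display settings.

Check N2 for background, and compare the knock-in's pattern away from granules. If heat scrambles it, work live. If N2 darkens and your spots persist unchanged, use fixed worms.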